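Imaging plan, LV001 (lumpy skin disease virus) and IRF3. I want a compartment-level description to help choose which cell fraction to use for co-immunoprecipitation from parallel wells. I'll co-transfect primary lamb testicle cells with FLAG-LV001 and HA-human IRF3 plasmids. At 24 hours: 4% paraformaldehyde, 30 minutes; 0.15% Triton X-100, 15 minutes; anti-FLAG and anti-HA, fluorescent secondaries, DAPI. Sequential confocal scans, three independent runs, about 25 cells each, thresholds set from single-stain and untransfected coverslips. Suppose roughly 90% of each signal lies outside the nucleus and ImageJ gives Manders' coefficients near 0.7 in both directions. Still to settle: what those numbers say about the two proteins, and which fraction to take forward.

Manders' coefficients are most informative for discrete structures against a dark background, where chance overlap is small. Your proteins may instead fill much of the thin cytoplasm of an adherent cell, and two unrelated proteins doing that could easily score 0.7. The value means that about 70% of each signal falls in pixels where the other is above threshold. That would undermine a claim of binding, but you only need a compartment, and the 90% figures supply it independently.

Tags and overexpression could also change where the proteins sit. To overturn your choice, though, they would have to make the distribution in the co-immunoprecipitation wells differ from the one you imaged, and those wells contain the same constructs under the same conditions. Resting IRF3 is also normally cytoplasmic, so its distribution is as expected. The caveat only limits extrapolation to native LV001 and ruminant IRF3 during infection.

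Finally, being outside the nucleus doesn't guarantee that a protein is soluble. Fixation holds membrane-associated and cytoskeletal material in place, and some of that could pellet during fractionation. Nothing you describe suggests that this dominates, and a mild detergent lysis with a blot of the pellet will cover it.

I would report that tagged LV001 and human IRF3 are both predominantly cytoplasmic, with substantial overlap, in lamb testicle cells at 24 hours, leaving interaction for the co-immunoprecipitation to test. Take the cytoplasmic fraction forward, prepared as a post-nuclear supernatant with roughly 0.5% NP-40, near-physiological salt and protease inhibitors. Blot the input and pellet for both tags, with tubulin and a lamin as fraction markers, and include HA-IRF3 with empty FLAG vector as the negative control for the anti-FLAG pull-down.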